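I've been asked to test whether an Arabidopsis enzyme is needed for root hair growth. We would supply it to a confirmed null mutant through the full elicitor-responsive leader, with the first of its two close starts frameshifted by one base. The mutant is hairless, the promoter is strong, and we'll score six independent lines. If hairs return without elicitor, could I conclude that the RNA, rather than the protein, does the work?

The obvious worry is an insertion-site effect, but six independent lines cover that.

What bothers me more is equating "uninduced" with "absent". Suppression usually leaves a fraction, and a fraction of something abundant can be plenty. T7 promoters in bacteria keep expressing under saturating repressor, and the harder they are driven, the more escapes.

My strong promoter will supply lots of message, and some ribosomes probably pass the first start and make enzyme from the second. A frameshift can't stop them. A little enzyme might restore hairs, and I would wrongly declare the protein dispensable.

So I'll keep the full leader and frameshift, put a strong, adenine-rich Kozak context before the first start, and add a 15-nucleotide spacer between the starts. Either addition alone still leaks, while the pair preserves induction, on qualitative evidence from this one leader. I'll check resting protein by immunoblot, and before crediting the RNA I'll require rescue by a version that cannot encode the enzyme at all.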